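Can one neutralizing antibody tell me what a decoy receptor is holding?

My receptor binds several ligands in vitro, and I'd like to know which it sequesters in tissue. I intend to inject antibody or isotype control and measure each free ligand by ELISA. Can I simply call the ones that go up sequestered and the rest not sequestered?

An antibody can strip the signal of one preloaded ligand from a receptor-coated plate and leave another's intact. AF471 does this on mouse FLT-1-Fc, where VEGF-A signal falls and PlGF-2 signal stays. Whether that PlGF-2 is on the receptor or stuck to the well is unresolved, as is how far the pattern extends to other reagents or native complexes. Still, a ligand your antibody cannot release could stay flat however much is stored, so check each one.

1. Coat replicate wells with receptor-Fc or Fc alone, and block them identically.
2. Add ligand at 2 ng/ml for two hours at room temperature. It must go in first, because preventing binding is a different task from undoing it.
3. Hold ligand at that concentration and add antibody or isotype IgG for six hours, at doses below, at and above tissue exposure.
4. Wash, detect retained ligand within the linear range, and subtract the Fc-only reading. This separates sticking from receptor binding.
5. Look at the isotype wells. If little signal survives subtraction, repair the blocking or detection. Otherwise, see whether tissue-level antibody removes most of that signal.
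6. Confirm that each ELISA sees only free ligand. Antibody at its expected sample concentration should leave standards unchanged, while excess receptor (100 ng/ml for FLT-1) should bring them to background.

For a well-displaced ligand, a tissue rise supports sequestration, and a measurable but flat level suggests a small pool or fast clearance. An undetectable level needs a more sensitive assay.

For a poorly displaced ligand, a flat level is inconclusive. Knocking down or deleting the receptor is the first thing to try, though it isn't guaranteed to reveal a pool, and you must confirm that the protein is gone. Keep that ligand on your list until you have done this or measured its complexes directly.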